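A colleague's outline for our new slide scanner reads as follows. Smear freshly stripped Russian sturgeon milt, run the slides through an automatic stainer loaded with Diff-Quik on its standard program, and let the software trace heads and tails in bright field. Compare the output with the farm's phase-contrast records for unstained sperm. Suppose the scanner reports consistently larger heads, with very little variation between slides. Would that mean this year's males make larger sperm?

Readings like these arise when Russian sturgeon sperm heads swell in Diff-Quik and the software faithfully traces the enlarged outlines. Automation repeats that bias, so the result would not establish a biological difference. Five-second dips avoid visible swelling but leave tails barely visible.

Replace the program with the full Spermac protocol, which shows both clearly. Fix for 5 minutes, air-dry for 15 minutes at 37 °C, give A, B and C 1 minute each with tap-water washes after each, and air-dry. Check against unstained, unactivated cells from the same milt before comparing years.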